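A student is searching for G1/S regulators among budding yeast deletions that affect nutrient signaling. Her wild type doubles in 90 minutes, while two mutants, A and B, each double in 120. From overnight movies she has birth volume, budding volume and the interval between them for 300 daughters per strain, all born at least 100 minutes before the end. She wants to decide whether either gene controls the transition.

**1. Which measurement should she score, and how?**

She should score the interval, because at a fixed birth size it changes little with growth rate in this range. She divides the overlap of mutant and wild-type central 80% birth-size ranges into ten equal-width bins. Her score is the average across bins of mutant median minutes minus wild-type median minutes, judged against wild-type replicates.

**2. Suppose equally sized newborns wait 30 minutes in wild type, 30 in A and 40 in B. What would volume gain tell her?**

It would mislead her twice. Log gain is ln(2) × duration/doubling time, giving 0.23 for wild type, 0.17 for A and 0.23 for B. A appears to lack an inhibitor although it merely grows slowly. B appears normal although its ten-minute delay suggests that the deleted gene promotes G1/S.

**3. What must she assume when interpreting the minutes?**

She assumes that genetic slowing resembles nutritional slowing. As a control, she should grow wild type on carbon sources giving 90- to 120-minute doublings and confirm that duration follows one curve against birth size.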